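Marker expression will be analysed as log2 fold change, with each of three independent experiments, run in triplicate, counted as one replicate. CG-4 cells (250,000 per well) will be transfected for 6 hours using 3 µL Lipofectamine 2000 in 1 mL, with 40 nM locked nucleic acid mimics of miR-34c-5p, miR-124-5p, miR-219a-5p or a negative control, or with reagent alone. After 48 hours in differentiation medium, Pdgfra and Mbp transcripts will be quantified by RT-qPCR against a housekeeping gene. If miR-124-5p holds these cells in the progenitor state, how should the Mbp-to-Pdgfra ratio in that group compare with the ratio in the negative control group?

The Mbp-to-Pdgfra ratio should be lower with miR-124-5p than with the negative control. Progenitors express Pdgfra, which falls as they differentiate and induce Mbp, so cells held back will retain more Pdgfra and make less Mbp. The Mbp log2 fold change minus the Pdgfra log2 fold change should therefore be negative across the three experiments, with the housekeeping gene cancelling out.

Transfection stress could shift these markers, but the negative control receives the same chemistry, 40 nM dose and lipid exposure, so that burden is shared, and the reagent-only wells will show any general effect of adding RNA. A consistently lower ratio will be read as miR-124-5p restraining differentiation.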